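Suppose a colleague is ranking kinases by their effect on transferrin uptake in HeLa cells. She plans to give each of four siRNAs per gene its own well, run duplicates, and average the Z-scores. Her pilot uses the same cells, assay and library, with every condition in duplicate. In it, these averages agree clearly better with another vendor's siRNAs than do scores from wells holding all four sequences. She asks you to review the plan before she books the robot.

The pilot already compares both formats against independent sequences, with equal replication, and the separate wells win. Separate wells waste plate space when only a ranking is needed and a pool of the four agrees just as well with outside siRNAs. That can happen in HeLa kinome screens, but labs differ on it, so the evidence from her own cells, assay and library decides the matter. Here, four times the wells buys a more reproducible ranking. She should book the robot and run the singles in duplicate as planned.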